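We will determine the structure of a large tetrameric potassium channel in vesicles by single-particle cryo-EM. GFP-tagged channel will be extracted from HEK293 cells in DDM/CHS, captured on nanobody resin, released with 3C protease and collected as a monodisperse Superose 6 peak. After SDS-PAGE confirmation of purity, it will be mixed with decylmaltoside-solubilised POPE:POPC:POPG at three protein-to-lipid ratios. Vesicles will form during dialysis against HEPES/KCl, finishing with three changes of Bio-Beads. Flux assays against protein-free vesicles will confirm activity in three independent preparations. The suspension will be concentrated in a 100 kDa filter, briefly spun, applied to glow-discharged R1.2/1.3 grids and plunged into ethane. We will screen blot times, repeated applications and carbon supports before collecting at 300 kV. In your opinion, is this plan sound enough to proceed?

Single-particle methods work most easily on isolated proteins in thin ice, where each particle supplies enough signal for alignment. In a vesicle, the bilayer scatters strongly and the ice must be thicker, so a small, fully buried protein can be very hard to align. A large tetrameric channel is a much better candidate, particularly if it has substantial domains outside the membrane, and its expected fourfold symmetry helps averaging. Curved vesicles also present many orientations, while channels inserted in either direction can be handled during classification.

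Residual detergent is a reasonable concern because DDM has a low critical micelle concentration and dialyses slowly. However, your lipids are in decylmaltoside, which leaves much more readily, and three changes of Bio-Beads should remove most of what remains. Flux assays against protein-free vesicles will test whether the membranes seal and contain working channels. They cannot show that every channel is active, but structure determination does not require that. The lipid mixture should form fluid bilayers with anionic headgroups, which suits many potassium channels, and three protein-to-lipid ratios let you balance empty vesicles against crowding.

The concentration step could lose material on the filter or promote aggregation, but vesicles are far too large to pass a 100 kDa membrane, and a brief spin should clear clumps while leaving small vesicles suspended. With detergent already removed, there is little risk of concentrating micelles alongside them. The likeliest practical obstacle is that liposomes cling to carbon and leave the holes empty. Repeated applications and carbon supports address exactly that, and your blot screen will reveal thick ice or flattened vesicles before you commit to collection.

I would proceed as planned. The remaining risks are mainly low particle yield and limited resolution, and your existing screens should expose poor samples early enough to choose better conditions. I am fairly confident that the design is sound, though less sure what resolution this particular channel will ultimately reach.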